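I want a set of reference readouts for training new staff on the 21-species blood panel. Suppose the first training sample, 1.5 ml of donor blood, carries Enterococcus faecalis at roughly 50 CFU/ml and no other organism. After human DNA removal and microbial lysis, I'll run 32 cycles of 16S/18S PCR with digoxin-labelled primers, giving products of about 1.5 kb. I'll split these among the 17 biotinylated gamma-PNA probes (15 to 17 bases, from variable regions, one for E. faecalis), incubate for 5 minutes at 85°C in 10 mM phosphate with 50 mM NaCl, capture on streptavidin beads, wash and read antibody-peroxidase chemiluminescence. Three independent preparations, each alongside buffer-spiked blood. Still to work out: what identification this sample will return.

Let's start with what goes into the tube. We have about 75 CFU, each carrying at least four 16S copies, so roughly 300 templates or more. Even if we lose most during preparation, 32 cycles should give billions of labelled products, enough to split 17 ways. Gamma-PNA can invade duplex DNA, and 85°C in modest salt helps open it.

Now, what differs between our sample and the buffer-spiked blood? Both share donor background and reagent DNA, but only the sample puts abundant E. faecalis amplicon into every probe reaction. Any cross-binding therefore won't cancel against the blank. Could it light up a relative such as E. faecium? To change the identification, that binding would have to approach the matched signal or cross the positive threshold. With only 15 to 17 bases from a variable region, even one or two mismatches strongly penalize invasion, because the displaced DNA strand competes to re-pair. We should expect slight background at most, and there is no weak second organism to mask.

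The same asymmetry applies to labelled amplicon sticking to beads. However, that would lift all 17 channels similarly, and washing should keep it well below specific capture. Our other 16 channels provide the comparison that the blank can't.

So we should get Enterococcus faecalis alone in all three preparations. The reference readout should show one clearly positive E. faecalis channel, the other 16 at or near background, and no identification from the buffer-spiked blood.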